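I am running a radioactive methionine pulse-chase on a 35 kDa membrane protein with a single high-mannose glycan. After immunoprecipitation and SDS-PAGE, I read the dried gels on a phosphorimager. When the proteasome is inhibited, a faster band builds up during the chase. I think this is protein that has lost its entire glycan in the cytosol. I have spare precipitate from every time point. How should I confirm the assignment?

The usual check is to match the band to a PNGase F digest, but a match cannot exclude a remaining sugar unless the gel would have revealed one.

Test that with Endo H, which leaves a single GlcNAc. This adds just 0.2 kDa, yet it can visibly slow a membrane protein of your size. The separation occurs in the gel, so it applies to phosphorimaging as well as blotting.

Divide the pulse sample into untreated, Endo H and PNGase F portions, adding nonionic detergent before PNGase F to counter the SDS. Digest fully and run them in adjacent lanes, with the late chase sample next to PNGase F. Aim for narrow, equally dark bands.

If the Endo H band is reproducibly higher, a chase band level with PNGase F supports complete removal, and one just above suggests leftover sugar. Digest the chase sample with PNGase F too, although only a shift is informative. Such fine resolution is not well established across proteins, so if your standards merge, leave the assignment open.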